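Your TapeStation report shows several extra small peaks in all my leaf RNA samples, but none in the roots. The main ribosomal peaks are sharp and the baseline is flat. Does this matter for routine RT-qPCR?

No, this is the normal pattern for good leaf RNA, and you can go ahead with RT-qPCR. The extra peaks are almost certainly chloroplast ribosomal RNAs. Alongside the cytosolic 25S and 18S, leaves contain abundant plastid 16S and 23S rRNA, and the 23S is naturally cut into smaller pieces. Roots have far fewer plastid ribosomes, so their traces look simpler. Degradation would broaden the main peaks and raise the baseline, and you see neither.

The software may give the leaves a lower RINe because it can count plastid peaks as breakdown products. Judge these samples by their traces and compare leaves with leaves. There is no need to extract again over that score.

For the RT-qPCR itself, I'd do the following:

1. Treat with DNase and include no-RT controls, since a clean RNA trace doesn't exclude genomic DNA.
2. Use the same RNA input throughout, typically 500 ng to 1 µg per 20 µl reaction, within your kit's range.
3. Prime with oligo(dT), alone or mixed with random hexamers, for nuclear genes. For plastid transcripts, use random or gene-specific primers, because they generally lack stable poly(A) tails.
4. Dilute the cDNA five- to tenfold and normalise to two or three reference genes that are stable across your tissues and treatments.

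If you compare leaves directly with roots, chloroplast rRNA makes up a sizeable share of the leaf total, so equal RNA mass doesn't mean equal mRNA input. You may therefore see a modest, consistent Cq offset between tissues, which suitable reference genes will correct.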